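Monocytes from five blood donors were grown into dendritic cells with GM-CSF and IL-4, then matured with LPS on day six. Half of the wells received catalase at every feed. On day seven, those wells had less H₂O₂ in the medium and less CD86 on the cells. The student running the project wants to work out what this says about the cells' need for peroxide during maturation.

Intracellular peroxide settles roughly where C = P/k, with P representing supply and k the rate constant for removal. Catalase favors outward loss, lowering C if P stays fixed. Over days, however, cells may raise production, and if P grows proportionally more than k, C rises. That mechanism is unproven, but the intracellular oxidant signal can climb by about half while medium peroxide falls.

Therefore, measure medium H₂O₂ and cellular CellROX together. Then culture with and without catalase, each with vehicle or the mitochondrial antioxidant MitoQ. Restored CD86 implicates increased intracellular oxidants, whereas mimicry of catalase suggests oxidant loss.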